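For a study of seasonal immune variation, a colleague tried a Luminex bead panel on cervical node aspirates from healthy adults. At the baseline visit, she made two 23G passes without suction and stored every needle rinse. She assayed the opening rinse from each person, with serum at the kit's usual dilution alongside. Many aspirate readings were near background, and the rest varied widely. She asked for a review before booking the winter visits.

A quick report would say that node fluid is poor in cytokines and differs greatly between people, when both impressions could come from sampling. A needle carries microliters, and washing it out dilutes them around a hundredfold. First passes tend to give low, erratic recovery, which beads cannot repair. Her best candidate is the first wash of the second pass, even where it was red.

For the coming visits, she should proceed as follows.

1. Enter the same node twice without suction, using a fresh 23G needle each time. Wash each needle four times with 1 mL of ice-cold PBS into separate tubes, noting color without rejecting on it.
2. Centrifuge for five minutes at 400 g. Store each supernatant at −80°C and combine only the pellets, since later washes would weaken the soluble signal.
3. Load an identical needle with finger-prick blood, wash it out with 1 mL of PBS, and treat it like an aspirate. A subset of donors will do if money is short. Serum at 1:100 is another comparator, whereas her current serum is not matched for dilution.
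4. Assay the second pass's first wash beside these controls. With one detection rule, count the analytes present in each aspirate and undetected in its control.
5. Examine the cells. Enriched follicular helper T cells with few monocytes, MAIT cells, and Vδ2 T cells argue against much blood.

The second-pass advantage has little evidence behind it, and its size on this panel is unknown. She should first compare both stored first washes on abundance, correlation between donors, and the count above, repeating that check if she changes gauge or site, adds suction, or samples diseased nodes.

Analytes missing from diluted blood may be secreted locally, delivered in lymph, or released by damaged cells. Assigning them to a drained organ requires a comparison node elsewhere.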